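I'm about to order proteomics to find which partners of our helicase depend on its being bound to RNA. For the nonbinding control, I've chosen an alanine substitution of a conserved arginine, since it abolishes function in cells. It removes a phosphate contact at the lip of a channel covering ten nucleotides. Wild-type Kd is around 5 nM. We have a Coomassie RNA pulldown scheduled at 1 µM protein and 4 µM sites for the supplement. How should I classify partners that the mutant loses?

The usual approach calls them RNA-dependent, but that assumes an inactive mutant has stopped binding. With most channel contacts intact and sites at 800 times Kd, yours will probably pull down much like wild type, even with tenfold weaker affinity. Lost partners might instead touch that exposed arginine directly.

Postpone the order. Outcomes for such mutants differ across labs, so titrate yours against trace RNA in a gel shift. If binding persists, remove several central contacts, verify folding and loss of binding, and classify partners using that control.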